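If you worked on proximity labelling, you would probably take a blank self-biotinylation blot as the sign of a dead enzyme. With unfused AirID, you would throw away an active one. To mark itself, an enzyme must also offer reachable lysines, which AirID possibly doesn't. Notice that the assay has quietly bundled two properties together.

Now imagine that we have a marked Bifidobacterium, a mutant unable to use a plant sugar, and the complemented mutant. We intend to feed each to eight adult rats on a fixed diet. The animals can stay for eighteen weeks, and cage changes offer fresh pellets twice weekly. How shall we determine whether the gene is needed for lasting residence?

Those pellets are tempting, but they bundle two properties as well. Whenever a result needs both, losing the incidental one looks exactly like losing the one you care about. Here residence takes the place of enzyme activity, and detectable shedding takes that of reachable lysines. We might call a strain extinct when it survives in one region, or call a good complement a failure.

We know that enterobacteria in mice can go unseen in feces for two months or more and still populate gut contents, a complement reaching wild-type levels. Nobody has established why, and our rats may differ, so we build in the check. Every rat stays until week 18, however blank its plates. We take one last pellet, then collect proximal small intestinal, ileal, cecal and colonic contents separately. We weigh them, plate them anaerobically on selective agar, and decide residence and rescue from the counts in each region.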